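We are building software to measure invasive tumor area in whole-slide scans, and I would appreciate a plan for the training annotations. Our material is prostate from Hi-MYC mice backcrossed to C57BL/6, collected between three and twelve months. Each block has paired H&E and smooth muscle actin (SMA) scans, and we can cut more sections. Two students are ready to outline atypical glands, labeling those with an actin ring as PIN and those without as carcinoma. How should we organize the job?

Those labels would probably teach the software to count large areas of precursor tissue as cancer, and a test set labeled the same way would hide the error. In MYC-driven prostate, cribriform PIN can be almost bare of muscle while still holding basal cells and staying out of the stroma.

Your best investment is a keratin 5 or p63 slide for every annotated region. Recut so that it sits next to the H&E and SMA sections, and reject runs in which benign glands fail to label. A luminal keratin will not help, because it marks both classes.

Have the students use SMA only to flag questionable edges. They should then zoom in on the matching basal stain, watch for thin, flattened cells, and choose among these labels:

- Use "PIN" for atypical columnar epithelium with preserved polarity, an open lumen and a largely complete basal layer.
- Use "cribriform PIN" for piled-up, unpolarized cells spanning the lumen, with some basal cells and no extension into stroma, whatever the SMA shows.
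- Use "apparent microinvasion" for little buds or nests passing into stroma where SMA is missing, and tag whether basal cells are present.
- Use "unequivocal carcinoma" only for glands infiltrating stroma or fat with no basal cells, checked on a further level.

Make the last two separate outputs. Tell the students to trace cribriform margins carefully, because the buds arising there have quieter nuclei than PIN, and striking atypia only returns in bigger tumors. Lymphocytes justify a closer look but cannot decide a label. Do not make Nkx3.1 loss or brighter MYC a condition either.

The supporting evidence is descriptive and comes from FVB mice, so check it in your strain. Have a small batch annotated with and without the basal scans, measure how much carcinoma area gets relabeled, and review it with a pathologist. If carcinoma is common in your youngest animals, recheck the staining. Freeze the annotation rules before labeling the full collection.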